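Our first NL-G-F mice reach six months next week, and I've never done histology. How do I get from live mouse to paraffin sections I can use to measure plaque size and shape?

I'd perfuse, fix for a day in Davidson's or Bouin's fluid and have a histology core embed and cut the brains. The usual 4% paraformaldehyde (PFA), followed by formic acid retrieval, can make these plaques look artificially diffuse. Six-month NL-G-F mice have plenty of plaques. Book the core now, and have someone experienced teach you perfusion on spare mice under your approved animal protocol.

Davidson's is 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3, and avoids the picric acid in Bouin's, which is explosive when dry.

Under terminal anaesthesia, once the toe-pinch reflex has gone, open the chest, insert a needle into the left ventricle and snip the right atrium. Run about 20 ml of cold PBS at 5 ml/min until the liver pales. Remove the brain gently and halve it along the midline. Freeze one half for biochemistry and put the other straight into 15 to 20 ml of fixative for 24 hours at room temperature, handling fixative in a hood. In a few mice, fix the second half in PFA instead of freezing it, to check how much the fixative changes your plaque outlines.

Rinse in PBS and transfer to 70% ethanol, where brains can wait several days. Label cassettes in pencil, since solvents remove ink. The core will take them through graded ethanols, xylene and wax at about 60°C. Ask for embedding with the midline face down and 5 µm sagittal sections on charged slides, dried overnight at 37°C. Take five levels about 200 µm apart, with spares at each.

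To stain, dewax, rehydrate and treat with 98% formic acid for four minutes. Wash, block and apply anti-Aβ overnight at 4°C, then a fluorescent secondary. Choose an N-terminal antibody such as 82E1, because the Arctic mutation can weaken 4G8 binding. Include a wild-type section and a no-primary control.

Paraffin shrinks tissue, so process all groups identically. Image at 20x with fixed settings, measure area and circularity blind in Fiji or QuPath, and treat each mouse as one replicate. Thin sections give you slices through plaques, so if you need true volumes, use 40 to 50 µm frozen sections and a confocal instead.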